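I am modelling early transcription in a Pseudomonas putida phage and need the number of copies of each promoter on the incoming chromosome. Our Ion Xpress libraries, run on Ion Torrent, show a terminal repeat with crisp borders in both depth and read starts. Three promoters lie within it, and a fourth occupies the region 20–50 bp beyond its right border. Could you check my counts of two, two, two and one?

Normally one trusts borders where read starts and depth agree, but missing terminal fragments displace both inward, reproducibly. One border can be exact and the other about 75 bp short, enough to duplicate your fourth promoter. That size is thinly supported and is no upper limit. Treat the borders as approximate, the repeat length as a likely minimum and that count as unresolved. Run Sanger reactions on virion DNA, priming outward from 150–250 bp inside each border. Each end immediately precedes an untemplated A where the signal halves. Then recount.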